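A hasty reader, seeing slow-growing cells cover more of a developing fly wing, might declare them rescued from competition. Yet the sample may simply contain more females, in which such cells cover more tissue for reasons still unexplained.

Likewise, an elderly patient can seem to develop disease when scored against a lung reference pooled across ancestries. Its expectations are unusually high in old age, probably because larger-lung populations supply most of those data. Both errors treat a different blend of subjects as a real change.

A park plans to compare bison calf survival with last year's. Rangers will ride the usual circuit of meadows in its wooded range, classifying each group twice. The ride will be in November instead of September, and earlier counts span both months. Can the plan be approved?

The meadows supply a blend too. Maternal status matches sex or ancestry, and season may alter the mix as age does. If mothers reach the meadows late, November will exaggerate survival. Hidden animals cannot be sorted like larvae, so timing must be addressed instead.

This is unconfirmed for bison, but observed caribou calf:cow ratios can increase through autumn amid ongoing deaths, possibly through such late joining. Before approval, require either matching dates or a date slope estimated from the park's counts, allowing for year. Adjust both ratios to one October day, repeat at the slope's confidence limits, and include sampling error. If the difference can disappear, leave the survival change unclaimed.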